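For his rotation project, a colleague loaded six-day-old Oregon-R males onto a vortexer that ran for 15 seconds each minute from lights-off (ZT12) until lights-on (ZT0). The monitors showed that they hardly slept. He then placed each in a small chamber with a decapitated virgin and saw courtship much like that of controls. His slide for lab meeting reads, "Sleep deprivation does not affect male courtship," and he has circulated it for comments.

The slide claims more than the experiment supports. For now it should read, "No deficit was detected after shaking from ZT12 to ZT0." Near-normal courtship is expected on that schedule, even in males that respond strongly to others. The same duration placed at ZT16-ZT4 reduces courtship, while 16 hours, whether ZT8-ZT0 or ZT12-ZT4, suppresses it severely.

The most valuable revision is therefore to keep the vortexer going until ZT4. For a fuller picture, he should run all four windows, with unshaken males tested after both ZT0 and ZT4. Each ten-minute assay should begin about half an hour after the motor stops, and about two dozen males per condition is a sensible size. Because the pattern is known from only one laboratory and strain, his first run should establish whether it holds in his stock. He should also avoid crediting dawn arousal for his null. That explanation is untested, and moving the window moves the assay time with it.

Any deficit will raise the objection that the vortexer simply wore the flies out. He can address this by halving the window and doubling the fraction shaken. Males treated from ZT20 to ZT4 at 30 seconds per minute accumulate 240 minutes of shaking, as do the ZT12-ZT4 males, and come off at the same moment. If they court far better, prolonged sleep loss becomes the stronger explanation. A group shaken on the preceding day would be less convincing, because physical stress can wear off overnight.

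His monitor records also need a follow-up. They show that sleep was removed, but not that a strong need for it built up. Parallel males should be left to recover, with their sleep compared against the corresponding hours before deprivation. Loss and rebound together will calibrate his vortexer. Finally, he should measure walking in the courtship videos. Males kept up for 16 hours will probably be sluggish, but they should still move around the chamber.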